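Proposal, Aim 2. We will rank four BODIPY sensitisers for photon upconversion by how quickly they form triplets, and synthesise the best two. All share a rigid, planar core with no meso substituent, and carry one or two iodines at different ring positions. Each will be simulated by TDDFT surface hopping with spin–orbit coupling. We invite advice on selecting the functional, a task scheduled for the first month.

Review. Many readers will ask about decay through a rotating meso aryl group, but these compounds have none.

My concern is that the ranking rests on weak mixing with distant states, which a routine benchmark never examines. When the direct interaction between two levels is tiny, a remote level with a large interaction can matter more. A method can then get every nearby energy right and still misdescribe the process.

In these dyes, the low ππ* singlets and triplets are coupled by a few cm⁻¹, whereas iodine lone-pair nπ* states couple to them by hundreds or more. Because those are charge-transfer states, B3LYP underestimates them by over 1 eV, even while giving the best bright singlets. Halving a gap roughly quadruples the mixing. That exaggeration need not be equal across substitution patterns, so it cannot be assumed to cancel. Whether it would reorder the four is unknown, but the synthesis could be spent on the wrong pair.

The aim should state that the functional must place the iodine nπ* and C–I σ* states correctly. For each dye, obtain an ADC(2) reference with about ten states of each spin, extended until those states appear for every iodine. Tabulate energies, orbital character and couplings for each candidate functional, keeping the triple-zeta basis and pseudopotential fixed. Include M06-2X and Tamm–Dancoff BHLYP, which are favoured on the limited evidence available. Eliminate any candidate that puts the iodine states much too low, however good its S1, and let each dye's table determine how many states its dynamics must include.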